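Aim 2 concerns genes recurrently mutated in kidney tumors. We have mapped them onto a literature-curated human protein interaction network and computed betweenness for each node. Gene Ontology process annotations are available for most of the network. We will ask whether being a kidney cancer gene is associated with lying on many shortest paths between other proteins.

These genes favor processes, such as chromatin regulation, with characteristic network positions, so random or degree-matched controls would confound cancer with function. We will build 1,000 equally sized sets of annotated non-cancer genes matched on several dozen broad process terms. Because genes carry multiple terms, each set will start at random and undergo single-gene swaps, accepted only when the summed squared differences from our list's term counts fall, until zero or a plateau. We will report betweenness against matched and unmatched sets, treating only a surviving difference as going beyond annotated function.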